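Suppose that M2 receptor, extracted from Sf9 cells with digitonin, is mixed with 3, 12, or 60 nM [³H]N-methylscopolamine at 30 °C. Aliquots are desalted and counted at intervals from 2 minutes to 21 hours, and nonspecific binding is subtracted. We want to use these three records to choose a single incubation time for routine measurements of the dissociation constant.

Unchanging, independent sites fill monotonically, at least as fast as they dissociate, which justifies waiting five half-lives. If sites fill quickly but then slowly weaken, binding instead chases a falling target, P + A·exp(−k_slow·t), where P is equilibrium binding and A is the temporary excess.

Binding starts at zero, so the fast filling term must have amplitude P + A:

B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t).

This description is empirical and proves no mechanism. Once the fast term vanishes, the relative error is

(B − P)/P ≈ (A/P)·exp(−k_slow·t).

Keeping it below a tolerance ε therefore requires

t ≥ ln[A/(εP)]/k_slow.

The wait depends on k_slow, which a single-exponential dissociation curve need not reveal. Fit each record with P unconstrained, because setting P = 0 builds in complete inactivation. An observed plateau above zero favors redistribution.

Take a time that satisfies the inequality and lies within the plateau for all three records. For this preparation, expect a peak near 20 minutes and constant binding across 9 to 21 hours. Thus 3 hours reads high, and about 15 hours is suitable.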